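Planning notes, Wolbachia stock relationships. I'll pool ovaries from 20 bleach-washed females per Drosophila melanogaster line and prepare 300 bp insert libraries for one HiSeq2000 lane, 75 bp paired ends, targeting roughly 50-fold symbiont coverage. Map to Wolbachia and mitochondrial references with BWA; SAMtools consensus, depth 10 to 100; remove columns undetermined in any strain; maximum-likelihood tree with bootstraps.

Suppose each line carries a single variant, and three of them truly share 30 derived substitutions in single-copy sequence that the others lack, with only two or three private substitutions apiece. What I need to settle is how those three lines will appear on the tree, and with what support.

Let's draw the true tree first: one stem carrying 30 substitutions, then three twigs with two or three each. Now we ask what could erase that stem or outvote it.

We might worry about false differences from sequencing, mapping or consensus calling, since the genomes are nearly identical. At roughly 50-fold coverage, though, random errors almost never win the consensus, and the few that do mostly lengthen individual twigs. Mismapping in repeats can produce shared errors, but to break our group we would need something approaching 30 sites that consistently pair one of the three with an outsider. With the same pipeline applied to every line, that is very unlikely. A handful of errors could distort the twig lengths, but our 30 single-copy sites would stand.

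Next, we could lose real sites through filtering, because one poorly covered strain removes a column for everyone. Around 50-fold, most single-copy positions sit comfortably between 10 and 100, and even losing half our sites would leave ample signal. We should check each line's actual depth, since symbiont loads vary. Ovarian mitochondrial coverage may well exceed 100 and need its own ceiling, but that costs us no Wolbachia sites.

Finally, we resample the columns. The chance that a bootstrap replicate misses all 30 supporting sites is about e to the minus 30, which is effectively zero. Even with ten left, it is only about one in 20,000.

So we should see the three lines as a tight clade on a comparatively long stem, with bootstrap support at or very near 100%. Each will sit on a short terminal branch. Private substitutions tell us nothing about which two are closest, so within the clade we expect a polytomy or an arbitrary, weakly supported branching order.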